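A tetramer probe must grip several receptors to stay on a T cell. After vaccination against a self antigen, some impaired cells in tumors go unstained, probably because their receptors are too few or bind too weakly. A cytokine assay can find more cells than the probe does.

Neutrophils can also slip out of a count. Isolation makes them release the enzyme by which some blood analysers recognise them, and the paler cells are called monocytes. In each case, an altered object falls below a threshold that works for normal ones.

Exercise.

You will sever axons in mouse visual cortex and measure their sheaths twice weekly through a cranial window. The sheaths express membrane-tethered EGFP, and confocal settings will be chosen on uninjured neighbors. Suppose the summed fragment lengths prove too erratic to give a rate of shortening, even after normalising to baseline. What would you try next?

Solution. Detection is again tuned on normal specimens and applied to altered ones, whose weakest signals may be rejected. Thin membrane between a degenerating sheath's bright pieces is the counterpart of the pale neutrophil or unstained T cell. Confocal can show it as a break, probably for lack of detectable signal, so the sums probably exaggerate loss. Normalising cannot help, because the dimming comes after baseline.

The cell counts call for another kind of assay, but here you can keep the label and change the optics. Repeat the series with two-photon excitation at 920 nm, which can detect the bridges. Set power, averaging and threshold on sheaths that have lost their axons. Include faint links in each length, deducting only retracted ends and empty gaps longer than about 1.5 µm.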